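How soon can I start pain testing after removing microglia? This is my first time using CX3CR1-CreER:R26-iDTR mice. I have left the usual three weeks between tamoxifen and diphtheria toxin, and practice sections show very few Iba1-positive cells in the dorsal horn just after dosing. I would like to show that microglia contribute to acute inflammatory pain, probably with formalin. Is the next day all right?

Two populations relevant to pain are killed in these mice, and they return at different speeds. Dorsal root ganglion macrophages, which your three weeks do not protect, are back at control numbers three days after the last toxin injection. Spinal microglia remain largely gone through day 4. Next-day testing would probably mix the two losses, so deliver the stimulus and measure the response on day 3.

Those dates come from a narrow evidence base. To confirm them, harvest roughly six mice before toxin and six on each of days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar ganglia, plus F4/80-positive cells in paw skin, and express each as a fraction of control. Use the earliest day on which only the spinal fraction is low.

Repeat those three stains on your actual test animals. Cord sections alone miss peripheral losses, and a selective fall in formalin's second phase can follow macrophage depletion too.

When you write it up, acknowledge that brain microglia were also removed and that restored macrophage numbers do not guarantee restored function.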